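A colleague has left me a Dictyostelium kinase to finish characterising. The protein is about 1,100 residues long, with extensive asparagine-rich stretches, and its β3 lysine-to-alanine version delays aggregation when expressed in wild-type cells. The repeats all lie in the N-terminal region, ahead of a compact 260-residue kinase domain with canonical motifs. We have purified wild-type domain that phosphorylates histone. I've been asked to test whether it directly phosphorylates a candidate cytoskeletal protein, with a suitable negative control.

I'll use the existing lysine-to-alanine mutation as the control and move it into the kinase-domain construct.

The protein's size made me check where the extra sequence lies. Large inserts within the catalytic core, or departures from its conserved motifs, are the circumstances in which a lysine mutant may stay substantially active and a set of alternatives is worth building. Here the repeats are outside the core, and the domain itself is conventional. I therefore expect the usual loss of activity. That expectation comes from the sequence, since the aggregation delay alone cannot tell me how active the mutant is.

I'll purify both domains in parallel with a mock preparation and match their concentrations on a gel. After finding a linear reaction time, I'll incubate each with the candidate protein in replicate, keeping histone as the positive control. A substrate-only lane will reveal any kinase carried in with the candidate. If wild type labels the candidate and the mutant stays near mock on an unsaturated exposure, I'll report direct phosphorylation in vitro.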